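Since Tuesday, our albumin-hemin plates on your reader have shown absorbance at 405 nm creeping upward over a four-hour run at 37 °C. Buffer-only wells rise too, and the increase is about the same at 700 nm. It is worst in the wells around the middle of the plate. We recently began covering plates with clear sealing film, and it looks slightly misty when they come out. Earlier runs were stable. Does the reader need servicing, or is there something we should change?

This is almost certainly condensation on the underside of the sealing film, and the reader is unlikely to need servicing. Droplets scatter light, which explains a similar rise at 405 and 700 nm, even in buffer-only wells. The timing and the misty film both fit.

To confirm it, read a plate at the end of a run, peel off the film and read it again immediately. The absorbance should fall back close to its starting value.

Fog forms when the film is cooler than the liquid beneath it. If your reader has a condensation control or separate upper heater, set the top 1 to 2 °C warmer than the bottom. Bring the plate and solutions to 37 °C before sealing, press on an optical film with an anti-fog coating, and allow about 10 minutes in the reader before starting. Avoid putting a warm, sealed plate on a cool bench, where it can mist over quickly.

If fog persists, go back to running uncovered, since that was stable. Use about 200 µL per well in a 96-well plate and fill the outer wells with water to limit evaporation. A clear lid with an anti-fog coating is a good alternative if you need a cover. I would avoid an oil overlay here, because albumin can denature at the interface and bind oil components.

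Keep recording 700 nm and include buffer blanks across the plate, particularly in the middle. Subtracting each well's 700 nm reading from its 405 nm reading may rescue the trends in your existing runs. Check that this flattens the buffer wells, and repeat any experiments that depend on small changes, since the correction is only approximate.

If buffer wells still drift without film, run an empty plate for the same period at 37 °C. Contact us for service if that also drifts, and send the raw readings at both wavelengths with your temperature settings.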